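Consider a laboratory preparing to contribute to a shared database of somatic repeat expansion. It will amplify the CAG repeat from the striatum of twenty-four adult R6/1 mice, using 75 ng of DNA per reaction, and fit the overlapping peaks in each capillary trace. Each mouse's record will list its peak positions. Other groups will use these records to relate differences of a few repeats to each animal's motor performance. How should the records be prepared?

The customary approach is to amplify each extract once and enter the fitted values, but this records the quirks of a reaction as properties of a mouse. Local peaks from R6/1 striatum differ somewhat in position and height between replicate PCRs, even though 75 ng supplies roughly 10,000 genomes. The peaks remain regularly spaced, so an orderly trace is no assurance that its values will repeat. The variation may reflect amplification of a small subset of templates, or it may come from sizing and fitting overlapping peaks.

The essential step comes before any records are made. Set up six to eight independent PCRs from one expanded extract at the working input, and size and fit them by one procedure. Establish which peaks recur, and calculate the standard deviations of their positions and heights. If the peaks recur with scatter well below the few repeats that users will interpret, one reaction per mouse is adequate, with occasional spot checks.

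If the scatter is larger, replication is a reasonable remedy to attempt, though its success must be judged from the resulting traces. Begin with a tentative minimum of three to five PCRs per mouse, each separately run and fitted. Increase this to (s/d)² when that is greater, where s is the measured standard deviation and d is the desired standard error. Were s 1.5 repeats and d 0.5, each mouse would need nine reactions. An input of 250 ng also yields regularly spaced peaks, but should not be assumed to make them steadier.

Next, match peaks across each mouse's reactions. Enter the mean position and height, both standard deviations, and the number of reactions showing each peak out of the total. Flag those that appear irregularly.

This laboratory should therefore hold its submission until the initial check is complete. If single reactions prove inadequate and replication is beyond its means, it should deposit only pooled measures, such as the cohort's mean expansion.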